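Merging things that respond differently makes a strong, localised effect look slight. When people practise an unfamiliar movement, their early errors reflect learning the task. Fitting those trials together with later ones lowers the estimate of how they correct errors once settled.

Likewise, a diet may reduce early deaths in worms kept warm while leaving late survival much the same. A test spanning all ages can then find no difference, although the early benefit is real.

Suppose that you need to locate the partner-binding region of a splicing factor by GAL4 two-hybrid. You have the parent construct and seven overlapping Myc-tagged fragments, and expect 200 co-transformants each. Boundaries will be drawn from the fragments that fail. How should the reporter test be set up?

Each fragment's result also covers potentially unlike parts, with colonies in place of trials or ages. Only 5–20% may respond to real binding, so pooling could obscure them and misplace a boundary. Trials and deaths can be sorted by time, but responding colonies must be found by testing many.

1. Patch 50–100 colonies individually per pair, beginning with the parent. Use 100 for boundary-setting negatives.
2. Use X-α-Gal medium lacking tryptophan, leucine, histidine and adenine, plus a plate selecting only for plasmids.
3. Treat both empty-vector controls identically.
4. After three to five days, record the proportion of viable colonies giving blue growth.
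5. Call binding when an excess over controls repeats in a second transformation, even with mostly blank patches.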